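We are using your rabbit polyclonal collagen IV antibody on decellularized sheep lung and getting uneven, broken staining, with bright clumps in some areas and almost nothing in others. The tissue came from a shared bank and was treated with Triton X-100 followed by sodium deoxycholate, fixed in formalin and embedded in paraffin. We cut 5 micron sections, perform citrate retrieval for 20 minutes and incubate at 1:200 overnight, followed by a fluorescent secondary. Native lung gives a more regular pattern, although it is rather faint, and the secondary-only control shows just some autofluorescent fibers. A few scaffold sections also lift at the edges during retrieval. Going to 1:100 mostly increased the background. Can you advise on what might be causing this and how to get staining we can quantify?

The likeliest cause is incomplete antigen retrieval, since even your native lung stains faintly. Collagen IV in formalin-fixed tissue often responds better to protease digestion than to citrate, and more antibody won't overcome that masking.

Try pepsin at about 4 mg/mL in 0.01 M HCl at 37°C for 5, 10 and 20 minutes, with native and scaffold sections alongside your citrate method. Scaffolds digest easily, so choose the shortest time giving continuous staining. Block for an hour in 5% serum from the secondary's host, then compare 1:200 and 1:400 overnight at 4°C. Spin both antibodies at about 12,000 g for five minutes to remove aggregates, and include a matched rabbit IgG control.

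Some patchiness may also be real, because detergents can disrupt basement membrane and collapsed alveolar walls stack into bright clumps. If native lung becomes strong and continuous while the scaffold stays broken, stain adjacent sections with H&E and for laminin. Clumps matching compressed areas indicate collapse, which inflating with fixative helps prevent. Gaps in both proteins along open walls suggest damage, calling for gentler detergent treatment. Ask the bank about freeze-thaw history and fixation time too.

Lifting adds to the unevenness by trapping reagents under the section. Use charged slides, dry overnight and bake at 60°C for an hour. Dropping heat retrieval should also help. If paraffin sections remain unreliable, use cryosections from unembedded scaffold inflated with diluted OCT.

For quantification, use a far-red secondary, as those autofluorescent fibers are probably elastin. Stain everything together and image about ten systematically sampled fields per sample at fixed, unsaturated settings, excluding folds and lifted edges. Report background-subtracted intensity and positive area relative to tissue area, averaged per animal. Cell loss changes both that area and antibody access, so confirm any claim about collagen IV retention with an independent method such as mass spectrometry.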